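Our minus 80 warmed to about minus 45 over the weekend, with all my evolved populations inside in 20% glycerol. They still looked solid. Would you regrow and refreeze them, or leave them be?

I'd leave them be. A weekend at minus 45 is very unlikely to have done meaningful harm to bacterial stocks in 20% glycerol. They would not have thawed, and although cells lose viability faster at that temperature than at minus 80, any loss over two days should be small.

Regrowing is the bigger risk. Evolved populations are mixtures, and another round of growth and freezing can shift genotype frequencies and lose rare variants, so the new stocks would be a poorer record than the ones you have. Let the tubes cool back down with the door shut. If the cause is unknown or the freezer is struggling, move them on dry ice to a reliable one. Check the temperature log too, if there is one, to confirm that minus 45 was the warmest it got.

For reassurance, pick three or four tubes from the warmest spots, usually near the door or at the top, plus the ancestor. Keep them on dry ice, scrape a little from each and streak onto your usual agar. If you get the normal heavy growth, carry on as before. If you have a spare aliquot with a known count or phenotype frequency, dilute and plate that for a more sensitive comparison, bearing in mind that twofold differences in counts can be ordinary scatter.

I would only rescue a stock if recovery had clearly collapsed, such as a few colonies where you normally get a dense streak. In that case, put a generous inoculum into rich medium, grow it for as few generations as practical, and freeze several aliquots labelled as regrown. Keep the original as well.

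Note the date and affected boxes, and have the door seal, ice buildup and condenser filter checked, since unexplained warming can precede a real failure. From your next time point, freeze duplicates in a separate freezer, and make sure the alarm reaches someone at weekends.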